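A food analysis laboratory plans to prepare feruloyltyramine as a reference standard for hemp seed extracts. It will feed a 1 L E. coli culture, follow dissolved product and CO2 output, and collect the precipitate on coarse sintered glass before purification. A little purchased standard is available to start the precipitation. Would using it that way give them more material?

Most chemists would seed first. But collected mass equals product made multiplied by the fraction recovered, so seeds must improve one of those terms. Dissolved product spikes when production outruns precipitation. Seeds remove that spike, yet respiration still dips, and no increase in product made should be expected. Recovery depends on filtration, which seeds tend to worsen. Neither term therefore favors them.

As the evidence is sparse, a side-by-side test showing equally good filtration and higher titer would overturn this. Without one, save the standard, let precipitation start by itself, and filter the broth fresh.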